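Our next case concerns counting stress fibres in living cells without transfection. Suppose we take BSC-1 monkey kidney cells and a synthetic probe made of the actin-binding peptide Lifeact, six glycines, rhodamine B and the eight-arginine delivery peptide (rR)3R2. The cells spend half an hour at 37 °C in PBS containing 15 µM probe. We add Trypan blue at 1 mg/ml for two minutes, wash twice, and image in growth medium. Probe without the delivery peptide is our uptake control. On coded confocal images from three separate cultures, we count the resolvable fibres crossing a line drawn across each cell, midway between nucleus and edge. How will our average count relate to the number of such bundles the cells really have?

Our average should be close to the true number of resolvable bundles crossing that line, with a few of the faintest missed.

The arginine-rich peptide carries the probe into the cells, where Lifeact binds filamentous actin. A stress fibre packs many filaments side by side, so it gathers much more probe than the surrounding cytoplasm and appears as a bright line. Trypan blue quenches fluorescence left outside and marks cells with damaged membranes, while the washes remove free probe. Cells given probe without the delivery peptide should remain nearly dark. Any probe caught in endosomes appears as dots, which we are unlikely to mistake for fibres running many micrometres.

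We might wonder whether the label changes the number we are counting, since Lifeact at high levels can compete with actin-binding proteins and alter filament turnover. To bias our average appreciably, it would have to create or dismantle whole bundles within about half an hour. The 15 µM is the concentration in the bath, and only some of the probe taken up reaches the cytosol, where actin is present at very roughly 100 µM. Lifeact also binds weakly and exchanges in about a second or less, so it does not lock filaments in place as phalloidin does. Subtle changes in turnover are possible, but a substantial change in the number of established bundles is unlikely in cells that remain well spread.

Counting also asks little of the staining. A fibre scores once whether it is bright or moderately dim, so differences in uptake between cells matter much less than they would for intensity measurements. Bundles closer than roughly 250 nm will merge, but we have already limited our count to those the microscope can separate. With coded images and three cultures, we can report the mean as a good estimate of resolvable stress fibres per transect.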